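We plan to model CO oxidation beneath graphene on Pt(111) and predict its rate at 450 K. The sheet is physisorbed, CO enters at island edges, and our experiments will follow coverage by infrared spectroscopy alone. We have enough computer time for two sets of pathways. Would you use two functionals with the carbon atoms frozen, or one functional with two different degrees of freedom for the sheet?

Your model contains a lightly bound overlayer whose alignment during reaction will go unmeasured. In that circumstance, the rule for moving its atoms helps determine the space available to every transition state. Calculations that share the rule can agree closely while sharing its error.

With frozen carbon, both functionals would stop the graphene from lifting over CO, probably exaggerating repulsion, and both would impose one alignment. You might take their agreement as evidence that confinement suppresses oxidation. For hydrogen oxidation under silica on ruthenium, lateral pinning can move a barrier by approximately 0.7 eV, apparently through the placement of ring centers. Graphene has much smaller rings and may be far less sensitive, so this is only a reason to check. Neither the size nor the sign can be carried over.

Take your second option. Starting from one optimized structure, let the graphene relax completely in the first series and note its displacement. In the second, fix each carbon's x and y but leave z free. Relax the adsorbates and upper platinum layers in both, and keep their energies apart. Include CO entry and CO₂ exit, which will need an edge model because these molecules cannot pass through intact graphene. Put each series through the kinetic model, and scale forward and reverse constants together to identify the controlling steps. Similar rates would indicate that sliding matters little for your prediction, while different rates should be published as a range.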